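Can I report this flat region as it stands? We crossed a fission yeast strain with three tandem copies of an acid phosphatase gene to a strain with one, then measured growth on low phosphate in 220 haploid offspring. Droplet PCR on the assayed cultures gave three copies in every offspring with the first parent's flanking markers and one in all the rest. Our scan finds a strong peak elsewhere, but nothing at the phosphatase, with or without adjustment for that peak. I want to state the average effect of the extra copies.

Yes, use your existing scan, and report the estimated effect at the phosphatase marker with its confidence interval.

A flat scan over a tandem array can mislead when the array has gained or lost repeats during the cross or later culture. Flanking markers then identify the parent of origin while misrepresenting dosage, and copy loss pulls the estimated effect toward zero. Your droplet PCR rules that out, because every culture you phenotyped has the count its haplotype predicts. The offspring classes differ by two copies, exactly as the parents do, so the whole contrast is retained. Regressing growth on copy number would simply repeat the marker test on a different scale.

Take the haplotype effect from the model adjusted for your strong peak. It estimates the average difference between three copies and one, along with any linked variants, as usual in a cross. Then compare the interval with the smallest growth difference you would care about. If it excludes that difference, report little average effect under these conditions. Otherwise, say that none was detected but a meaningful one remains possible.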